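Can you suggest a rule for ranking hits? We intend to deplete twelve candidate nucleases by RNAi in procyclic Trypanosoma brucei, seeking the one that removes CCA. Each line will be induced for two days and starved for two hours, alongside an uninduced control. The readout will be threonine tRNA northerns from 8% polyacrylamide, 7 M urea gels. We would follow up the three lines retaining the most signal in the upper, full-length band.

Your ranking rests on equating the slower of two neighbouring bands with the longer molecule. That inference is weak for folded strands of similar length, since urea may leave enough structure to override a small difference in size.

In this screen it would send you after the wrong genes. Depleting the real nuclease should weaken the upper band, putting your best candidate at the bottom of the list, while lines that trim most heavily would come first.

The upper band is in fact the CCA-less one. Threonine tRNA from starved T. brucei runs more slowly on your gel after losing those three nucleotides, perhaps through a change in folding, although the cause is unresolved.

Anchor the labels to the 3′ ends before screening. Take fed, starved and refed parental cells, deacylate their RNA, and perform splinted adapter ligation that depends on a complete tail. Only the lower band should shift, and the upper should come and go with tailless reads in sequencing. Once these agree, calculate upper divided by upper plus lower for each lane. Rank the lines by how far induction reduces that fraction, and repeat the end test on your top three.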